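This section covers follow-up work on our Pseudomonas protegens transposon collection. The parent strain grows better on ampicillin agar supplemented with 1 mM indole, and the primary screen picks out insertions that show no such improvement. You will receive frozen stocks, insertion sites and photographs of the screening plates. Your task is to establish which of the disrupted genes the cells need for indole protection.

Most people would first adjust the ampicillin and repeat the test at 1 mM indole. That can mislabel a gene as required, because its mutant may respond to less or more indole.

1. Choose ampicillin doses that inhibit all strains strongly and similarly, so that comparisons are fair.
2. Plate each strain on 0, 0.1, 0.25, 0.5 and 1 mM indole, with and without drug. This is the essential step, because it exposes shifted responses. For nonresponders, add 0.05 mM, 2 mM where tolerated, and flanking drug doses.
3. Bag each concentration separately and read at 24 hours, because vapour protects and cells consume indole.
4. Count dilution spots and calculate log10(count with drug/count without) at each indole level. Subtract the zero-indole value to isolate protection.
5. Regrow isolated survivors on plain medium and retest, since they may be stably resistant.
6. Record a requirement, within the tolerated range tested, only for flat curves that complementation restores. Reproducible protection anywhere excludes it.

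Evidence for shifts is qualitative and largely from P. aeruginosa, so let your own curves establish their direction.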